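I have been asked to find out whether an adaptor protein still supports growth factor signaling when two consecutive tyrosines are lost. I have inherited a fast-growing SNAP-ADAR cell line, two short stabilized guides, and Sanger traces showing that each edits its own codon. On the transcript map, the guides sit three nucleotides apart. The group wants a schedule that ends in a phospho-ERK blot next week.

A hasty schedule would separate the guides by several days, and the blot could then understate the tyrosines' importance. Editing declines after about three days in rapidly dividing cells, so the first edit could be fading as the second appeared.

I probably need no gap. These guides seem to release the RNA after editing, which lets overlapping guides take turns. I will transfect them together at their validated doses, repeat both at 48 hours, and stimulate near 72 hours. That timing comes from single guides, so I must check it against the adaptor's half-life.

Because little direct evidence covers overlapping pairs, I will also run each guide with a distant, enzyme-recruiting partner at equal total dose. I will sequester guides with complementary DNA before reverse transcription and compare G/(A+G). Only a loss peculiar to my pair would make me stagger.

Remaining signal will need careful interpretation. If each site is half edited, independence predicts only a quarter doubly edited, so I will sequence individual amplicons before calling the tyrosines dispensable.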